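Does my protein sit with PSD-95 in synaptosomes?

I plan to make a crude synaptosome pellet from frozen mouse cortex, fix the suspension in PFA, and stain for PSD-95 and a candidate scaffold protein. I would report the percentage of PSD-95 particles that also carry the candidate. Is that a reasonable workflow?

Best answer: Clumps could fake your overlap. Even brief, cold, quenched PFA clumps these suspensions, whereas ethylene glycol bis(succinimidyl succinate), or EGS, adds no visible clumps, going by unquantified images. Fix with 2–2.5 mM EGS in PBS for 10 minutes, quench with glycine, and capture on positively charged glass.

Synaptosomes also aggregate unfixed, which neither an unfixed control nor a dilution series excludes, so minimize spins and waiting. Mix separately dyed aliquots before processing and count two-color particles. If they appear, cut handling further and recheck before reporting colocalization.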